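Biological selectivity often holds only over a range of supply. Beyond that range, the systems that confine or remove a molecule may fall behind, and a negative control starts to resemble a positive.

For example, organoid researchers place a light-activated enzyme either in cilia or in the cytosol, expecting its product to redirect development only from cilia. After prolonged illumination, both versions do so, possibly because continued production defeats the boundary. What carries over to other fields is that a control's inactivity depends on dose. Users of our screening service should consider the following request.

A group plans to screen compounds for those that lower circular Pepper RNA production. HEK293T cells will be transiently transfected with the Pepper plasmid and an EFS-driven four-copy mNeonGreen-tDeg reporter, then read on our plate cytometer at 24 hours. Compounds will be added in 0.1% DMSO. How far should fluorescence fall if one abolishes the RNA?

This assay assumes that a continuously made protein disappears once its protector is gone. Reporter synthesis corresponds to the enzyme's sustained output, and RNA-free wells to the cytosolic control, although the limit here would be disposal and not confinement. Leftover reporter would make a complete inhibitor look partial, and could bury modest hits.

Expect a fall of only about half. In these cells, EFS drives tDeg reporters past the level at which they stay dark without Pepper, probably by exceeding degradation capacity. With UbC, expect a fall of roughly 90%.

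Before booking, please reclone under UbC and bring a pilot plate with and without Pepper, including miniCMV for comparison. Reducing the EFS plasmid dose might help, but needs testing. We will use whichever construct gives the largest ratio with nearly dark RNA-free wells and a readable signal.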